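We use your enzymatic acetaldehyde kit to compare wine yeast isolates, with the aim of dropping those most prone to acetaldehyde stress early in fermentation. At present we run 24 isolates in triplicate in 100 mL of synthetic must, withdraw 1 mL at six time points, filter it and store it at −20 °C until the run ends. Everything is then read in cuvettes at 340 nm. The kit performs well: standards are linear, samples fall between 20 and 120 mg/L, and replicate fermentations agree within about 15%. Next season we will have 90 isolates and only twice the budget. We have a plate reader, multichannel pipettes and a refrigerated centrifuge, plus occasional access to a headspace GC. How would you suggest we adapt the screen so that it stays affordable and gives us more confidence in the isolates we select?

I'd move the assay to microplates and screen in two stages. Scaling all volumes to about a tenth lets you run 1,620 samples on less reagent than your present 432. Use plates suitable for 340 nm, read before and after adding enzyme, and put standards and a pooled control on each. First compare about 20 samples in both formats.

Keep the triplicates, randomized across batches with two reference strains in each. If last season's rankings hold using only three or four early time points, drop the others. Replace filtration with a cold spin, and keep samples cold and tightly capped with little headspace, since acetaldehyde boils at about 20 °C and is easily lost from open wells.

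For confidence, remember that acetaldehyde concentration measures accumulation, and a high producer may tolerate it well. Weigh the fermenters daily to follow CO2 loss, and measure growth lag in sealed cultures with and without added acetaldehyde, piloting roughly 100 to 1,000 mg/L. Drop isolates that are sensitive or start sluggishly. Keep inoculum and SO2 constant, as sulfite both binds acetaldehyde and increases its production.

Then retest the best 10 to 15 and any borderline isolates in real must, confirming selected samples by headspace GC. With your replicate variation, treat differences below about 25 to 30% as unresolved.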